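Evidence that an early requirement has been met overstates success whenever a later one can still fail.

In young malaria parasites, a pulse of dihydroartemisinin can raise the fraction carrying an early marker of sexual development, although no extra sexual forms follow. The drug possibly activates only part of the programme. Counting developed forms days later tests the claim.

In simulations of urea, automatically generated parameters can give reasonable crystal dimensions after energy minimization. At room temperature the same crystal collapses, probably because its charges are too strong. These cases share no mechanism, only a first test that asks too little.

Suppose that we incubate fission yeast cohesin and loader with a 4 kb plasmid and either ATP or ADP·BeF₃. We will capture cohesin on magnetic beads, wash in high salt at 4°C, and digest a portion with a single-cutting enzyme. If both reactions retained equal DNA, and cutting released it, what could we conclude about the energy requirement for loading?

Again, a property acquired early is standing in for the outcome, so incomplete cases can score.

| Case | Early evidence | Outcome claimed | Stricter test |
|---|---|---|---|
| Parasite | Marker | Sexual development | Later count |
| Urea | Dimensions | Stable crystal | Room-temperature run |
| Cohesin | Encircled DNA | Main-ring entry | Warm salt |

We could conclude only that DNA is enclosed somewhere. Calling hydrolysis dispensable would be a mistake, since potentially all the analog signal comes from an intermediate holding DNA between the loader and Smc3.

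Neither cold salt nor linearization separates that state from completed loading. Their differing stability when warm does, a fact that the analogies could not supply. Incubate half the washed beads at 32°C for 60 minutes in 500–750 mM NaCl without nucleotide, leaving half on ice. Expect the analog signal to drop and the ATP signal largely to survive, and report only warm-resistant DNA as loaded.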